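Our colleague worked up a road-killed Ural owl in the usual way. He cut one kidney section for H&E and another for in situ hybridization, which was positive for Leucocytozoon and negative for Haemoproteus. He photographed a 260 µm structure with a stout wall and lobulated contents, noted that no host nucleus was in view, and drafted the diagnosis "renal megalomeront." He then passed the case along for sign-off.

The genus is supported, but the stage is not yet established. Many ordinary meronts, each usually under 50 µm, can distend a vessel until its wall passes for a capsule. Hybridization would be positive either way.

The most useful addition is alpha-smooth muscle actin immunohistochemistry on an adjoining 2 µm section, with normal renal vessels as controls. He should look for labeled muscle layers or pericytes in or just around the wall. He should then revisit the H&E for flat to cuboidal lining cells, luminal erythrocytes and protrusions leading toward infected capillaries. Both examinations are needed, since myofibroblasts can make a true capsule actin-positive. Blood counts as evidence only where the wall is intact.

If the findings converge, the diagnosis should read "intravascular meront cluster," with 260 µm given as the cluster diameter and any occlusion described. His original wording stands if further levels reveal a central body, the enlarged nucleus of a single host cell. Otherwise, the stage is undetermined. This distinction rests on very little material, so he should verify each feature in serial sections.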